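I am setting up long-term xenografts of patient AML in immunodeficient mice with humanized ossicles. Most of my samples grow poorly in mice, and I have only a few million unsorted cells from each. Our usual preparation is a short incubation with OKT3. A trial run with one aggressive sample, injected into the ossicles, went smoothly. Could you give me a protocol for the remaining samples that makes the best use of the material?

The most important change is to inject the remaining samples intravenously. Placing scarce cells in an ossicle seems economical, but intravenous AML colonizes established ossicles about as well, without irradiation. Local delivery can also let T cells survive OKT3 pretreatment and cause graft-versus-host disease before a weak leukemia takes hold. Your trial run cannot exclude this, because vigorous AML appears to suppress or outcompete surviving T cells.

1. Allow the ossicles 4–8 weeks to develop.
2. Add 1 µg OKT3 per million leukocytes, incubate for 15–30 minutes, and do not wash.
3. Give each mouse 0.4–1.0 million cells intravenously. Inject some mice without ossicles to learn what the niche contributes.
4. Follow weight and clinical signs regularly. Stain blood roughly monthly for human CD45, CD3, CD33, CD34 and CD14.
5. Record engraftment when human CD45-positive cells carrying CD33, CD34 or CD14 reach 1%. Separately record T-cell expansion when those carrying CD3 reach 1%, and watch those animals more closely.
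6. Harvest near week 30, or sooner at humane endpoints. Examine every ossicle apart from mouse marrow, since weak grafts live mainly in ossicles and may never show in blood.
7. Confirm the patient's mutations in sorted blasts, and compare variant allele frequencies between the input and replicate mice to check that clones were preserved.

Should you ever need local injection, deplete T cells physically or purify the blasts beforehand. A higher dose, about 6 µg OKT3 per million cells, can work in bone but would need piloting in ossicles.

Expect some samples to fail whichever route you use. This advice rests on few samples, and findings elsewhere are mixed, so it may not hold in your colony. Check it by tracking CD3 and ossicle engraftment in a small first cohort given one of your poorly growing samples.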